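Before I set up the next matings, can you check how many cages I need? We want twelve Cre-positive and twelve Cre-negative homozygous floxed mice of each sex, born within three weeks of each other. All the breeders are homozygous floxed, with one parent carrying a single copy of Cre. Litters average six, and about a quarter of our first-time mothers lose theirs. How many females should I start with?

I'd start with 24 females in twelve trio cages. Each sex and genotype combination is a quarter of the pups, so eleven pregnancies give 48 survivors on average, but rarely twelve in every group. Assuming 80% deliver within your window, 24 females yield about 86 pups and roughly a 90% chance of filling all four groups.

1. Give the females soiled male bedding three days beforehand to help synchronize estrus.
2. Set up all trios on the same day, ideally with proven males, and remove the males after two weeks.
3. Check weights then, and if fewer than eighteen look pregnant, re-pair the others immediately for five days.

Allow up to 24 cages if dams must litter separately, plus about twenty for weanlings, or twelve if you genotype before weaning.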